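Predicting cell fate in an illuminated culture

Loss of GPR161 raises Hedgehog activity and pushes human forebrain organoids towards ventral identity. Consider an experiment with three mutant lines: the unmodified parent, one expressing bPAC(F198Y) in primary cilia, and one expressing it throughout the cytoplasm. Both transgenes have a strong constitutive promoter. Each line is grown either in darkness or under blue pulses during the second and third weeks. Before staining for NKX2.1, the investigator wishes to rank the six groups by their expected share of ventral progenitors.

The ranking follows chiefly from how much cyclase activity each group experiences. The two parental groups should be the most ventral. The dark transgenic groups should be similar or slightly less ventral, owing to residual enzyme activity. Both illuminated transgenic groups belong at the bottom.

It is tempting to place the lit cytosolic group beside the parent, since Hedgehog signalling in zebrafish and cultured cells appears to respond selectively to ciliary cAMP. That selectivity cannot be assumed over weeks of strong stimulation. In these organoids, lasting cAMP elevation favours dorsal identity from either site, and continuous forskolin does likewise. A cytosolic cyclase used this way therefore counts as a treatment unless it has been shown to spare ventral fate under the same regimen.

The direction of this effect rests on little evidence, and its size must be measured locally. For each construct, take the ventral fraction in darkness minus that in light, then estimate the difference between those changes with a confidence interval. Brief stimulation or weaker expression may yet reveal a preference for the cilium.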